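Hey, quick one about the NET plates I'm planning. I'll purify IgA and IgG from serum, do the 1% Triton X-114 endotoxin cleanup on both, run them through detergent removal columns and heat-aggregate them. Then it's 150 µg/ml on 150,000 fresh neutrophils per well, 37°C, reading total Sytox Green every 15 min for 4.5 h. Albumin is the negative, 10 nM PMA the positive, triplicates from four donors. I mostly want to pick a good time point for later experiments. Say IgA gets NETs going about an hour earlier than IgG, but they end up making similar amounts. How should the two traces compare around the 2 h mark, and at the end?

Let's draw two S-shaped curves with the same ceiling and slide the IgA one an hour to the left. Sytox stays bound to exposed DNA, so each reading is roughly a running total. The vertical gap will be widest while the curves are climbing and will close as they level off.

Now, what differs between our wells besides antibody class? The antibodies have been through Triton, while the albumin may not have been, so subtracting albumin would not remove detergent toxicity. Nor must it cancel between IgA and IgG, because they may retain different amounts or need different dilutions. Sytox would count the resulting leaky cells as readily as NETs.

So we size it up. Phase separation leaves roughly 0.01 to 0.02% detergent, the columns should remove about 95% or more of that, and dilution into the well probably gives another tenfold. That leaves around 0.0001% or less, against roughly 0.005 to 0.01% for outright permeabilisation. The cleanup would have to fail badly to produce our signal, and substantial carryover would tend to show in the first few readings. Processing the albumin identically and imaging a few wells would check this cheaply.

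The other thing we assume is that IgG has time to catch up. If IgA were still rising at 4.5 hours, some gap would remain, but responses that start within the first hour or two should be near their plateaus by then.

We therefore expect IgA to be clearly above IgG around 2 hours, with IgG about where IgA was at 1 hour. By the end, they should have converged at a similar level above albumin. For later experiments, about 2 hours is a sensible choice for showing the difference, adjusted to where your donors' gap peaks. That gap reflects speed, so keep a late reading to compare total output.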